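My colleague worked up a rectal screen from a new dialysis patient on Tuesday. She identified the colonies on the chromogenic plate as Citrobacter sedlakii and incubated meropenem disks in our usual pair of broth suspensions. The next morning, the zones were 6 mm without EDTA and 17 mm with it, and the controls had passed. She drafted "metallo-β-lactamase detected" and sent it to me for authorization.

Releasing that draft could give the patient a lasting resistance alert for an organism with only its native serine β-lactamase. The mCIM inoculum is heavy enough for SED-1 to degrade meropenem, and the gain with EDTA might reflect suppressed bacteria. Passing controls does not exclude this. The explanation is only thinly supported, however, and this species can acquire real metalloenzymes.

I would change the wording to "mCIM/eCIM positive; carbapenemase and enzyme class unconfirmed; susceptibility and molecular results pending" and continue precautions.

She should request carbapenem and ceftazidime-avibactam MICs and carbapenemase PCR. If the isolate is resistant and carries a metallo-β-lactamase gene, her original report stands.

Otherwise, she should rerun the assay with imipenem and imipenem-relebactam disks beside serine and metalloenzyme controls. If relebactam brings back the isolate's zone while the metalloenzyme control stays unchanged, a serine enzyme is likely. Ambiguous results call for sequencing.

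I would not withdraw precautions on low MICs, negative PCR and ceftazidime-avibactam susceptibility alone. An IMP-27 producer can show all three, so the inhibitor result or genome must come first.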